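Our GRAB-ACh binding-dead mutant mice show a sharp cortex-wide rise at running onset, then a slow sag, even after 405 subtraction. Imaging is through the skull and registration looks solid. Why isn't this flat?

It's most likely residual hemodynamics, which can give even plain GFP this shape through the skull. The mutation removes ACh binding, but blood still absorbs the excitation and emission light. Hemoglobin absorbs 405 nm much more strongly than blue light, and the two sample different depths, so one scaled subtraction may not cancel it.

- Blood volume changes are my best bet. The rise may come from overlying vessels narrowing as running starts, though that's unconfirmed, while slower arterial dilation dims the image. Interleaved 530 nm reflectance, ideally with 630 nm for oxygenation, usually corrects this better.
- The subtraction may be creating or enlarging the shape, since an oversubtracted violet dip becomes a rise. Detrend each channel separately and fit the coefficient per pixel.
- Axial movement can survive good lateral registration. Suspect it if the rise takes only a frame or two and vessels change focus, then stiffen the headplate clamp or stop down the lens.

First, plot the raw blue and violet traces aligned to running onset, over vessels and between them. A rise that appears only after subtraction implicates the correction, while a raw change that is strongest over vessels points to blood, even if the violet is flat. Matching green reflectance would support that.

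If a residual remains, run mutant and sensor mice identically, compare bouts matched for speed and duration, and interpret only a clear difference, since brightness and background differ between groups. Replacing the skull with glass may remove most of the rise, but expect the sag to stay. Scopolamine, about 1 mg/kg intraperitoneally, is a useful extra check because it blocks the functional sensor, though it also alters behavior, so give it to the mutants too.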